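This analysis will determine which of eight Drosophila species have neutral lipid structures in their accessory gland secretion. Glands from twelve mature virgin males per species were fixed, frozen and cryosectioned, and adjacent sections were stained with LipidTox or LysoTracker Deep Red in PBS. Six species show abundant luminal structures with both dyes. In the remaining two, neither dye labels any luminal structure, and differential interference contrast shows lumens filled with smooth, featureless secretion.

A dark lumen is ambiguous when dye must cross an intact gland wall, because access can differ among species. Such negatives remain unknown until glands are opened and restained. Here the dyes were applied to sections and contacted the secretion directly. We will therefore score the existing images as they stand, with no puncturing experiment.

A species will be coded present when its luminal structures stain with LipidTox. It will be coded absent when the secretion is negative with both dyes and shows no comparable structures by differential interference contrast. The two negative species meet that standard. Their filled lumens show that the secretion stayed on the slide, and the positive species show that the structures survive this preparation.

The character matrix will thus contain six presences and two absences. We will tabulate both dye results and the transmitted-light appearance for each species, with representative images at matched settings. Absences will be described as "no detectable neutral lipid structures," since these observations do not exclude polar or finely dispersed lipid.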